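Cells deprived of one sulfate-adding enzyme can stop binding the protein antithrombin altogether. It is tempting to declare that kind of sulfate gone from their surface sugars. However, antithrombin grips only certain arrangements of it, and mass spectrometry can show that most remains in others.

A selective probe's silence covers only the varieties that it can recognise.

**Worked case**

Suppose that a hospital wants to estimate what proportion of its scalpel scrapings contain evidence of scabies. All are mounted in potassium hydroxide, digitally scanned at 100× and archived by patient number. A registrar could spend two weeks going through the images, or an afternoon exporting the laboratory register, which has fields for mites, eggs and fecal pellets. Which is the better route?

The register has already filtered each specimen through a short list, and a filter hides whatever varieties it was not built for. It corresponds to antithrombin, while the images, like mass spectrometry, let the rest be seen. Unless readers reliably entered severed mites and hatched shells under the existing headings, the export will understate positivity and label some confirmable patients as lacking evidence.

Choose the images, because scabies slides often hold fragments and no whole mite or egg. Define two extra categories beforehand: mite fragments, meaning legs, mouthparts or body pieces, and eggshell fragments, meaning split shells, halves, slivers or scraps. Score all five separately, and see how far positivity falls without the slivers and scraps. If only the export is affordable, present it as a lower bound, stating that fragments were not separately recorded.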